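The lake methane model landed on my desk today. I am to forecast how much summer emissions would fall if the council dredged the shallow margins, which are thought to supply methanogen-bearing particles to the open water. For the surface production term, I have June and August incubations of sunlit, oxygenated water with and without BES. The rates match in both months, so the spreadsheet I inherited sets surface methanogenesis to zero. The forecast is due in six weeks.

First I need direct evidence about methanogens, because that zero decides whether dredging can affect surface production in the model at all. I will request mcrA and methanogen 16S rRNA measurements, both genes and transcripts, from the start and end of fresh incubations, giving priority to bottles without BES.

The existing rates cannot justify the zero. BES can boost methane formation in such water, sometimes many times over, without detectable methanogen activity. The spreadsheet's difference really equals eM − S: the fraction inhibited times methanogenic production, less the extra net production BES provokes. Substantial methanogenesis could be fully blocked and still leave no difference. That cancellation is an inference, and the assays will help me judge whether it is plausible here.

If the markers are absent at adequate detection limits, I can defend a small term. Expression together with a decline under BES would support a nonzero term without sizing it. I cannot borrow a correction for S, since it varies even within a lake. Meanwhile, I will run the forecast across methanogen shares from none to all and label the share unknown.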